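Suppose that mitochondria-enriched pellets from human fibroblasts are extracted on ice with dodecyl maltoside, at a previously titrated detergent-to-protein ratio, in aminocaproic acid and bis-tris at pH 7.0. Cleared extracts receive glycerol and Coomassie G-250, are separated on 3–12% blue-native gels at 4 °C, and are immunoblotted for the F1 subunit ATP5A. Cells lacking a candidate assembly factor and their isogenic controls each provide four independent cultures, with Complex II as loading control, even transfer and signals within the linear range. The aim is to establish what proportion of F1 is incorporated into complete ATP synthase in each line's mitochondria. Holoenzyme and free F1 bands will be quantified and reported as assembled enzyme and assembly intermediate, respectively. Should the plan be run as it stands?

Let's see, the measurement itself looks well covered. Isogenic controls and four cultures handle background and variability, and with even transfer and linear signals, a ratio within one lane hardly depends on loading. ATP5A is in both species, so one antibody sees both. But you want the proportion assembled in the mitochondria, which means the free F1 on the blot has to have been free before extraction.

Could it come off along the way? Cold, neutral buffer with aminocaproic acid limits proteolysis, and titrating the detergent guards against gross excess. Still, dodecyl maltoside strips lipids from the membrane sector, and then you add Coomassie, which coats the complex with negative charge and can form mixed micelles that act like a mild anionic detergent. F1 is held on noncovalently and is stable enough to run as a discrete band once released. So a breakdown product could sit just where you expect an intermediate.

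Wouldn't the control take care of that? Only if both lines' enzymes were equally sturdy. Without an assembly factor, cells might build a nearly full-sized enzyme with a missing small subunit or a poorly seated stalk. That could hold together in the membrane and fall apart in detergent and dye. You'd see a clean control and plenty of free F1 in the knockout, in all four cultures, and call it stalled assembly when the F1 had actually been attached. Nothing in the plan separates those cases, and they give different answers to your question.

So we need to see whether the proportion depends on handling. If free F1 shrinks under gentler conditions while the assembled forms grow, that share was released during preparation. If it holds steady, a pre-existing pool is much more credible, although it could still be a dead end rather than a precursor.

I wouldn't run it quite as it stands, then. Split pellets from both lines between your protocol and digitonin extraction with dye-free clear-native electrophoresis, counting dimers and oligomers as assembled. And report the lower band as free F1, without calling it an assembly intermediate.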